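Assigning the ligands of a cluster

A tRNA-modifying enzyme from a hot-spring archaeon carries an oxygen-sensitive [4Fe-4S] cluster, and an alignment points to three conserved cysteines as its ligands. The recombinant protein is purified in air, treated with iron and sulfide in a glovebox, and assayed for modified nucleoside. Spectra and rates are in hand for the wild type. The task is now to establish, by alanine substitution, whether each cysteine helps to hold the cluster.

Compare every variant with wild type both before and after reconstitution, and make the three doubles and the triple along with the singles. Excess iron and sulfide can probably fill a weakened site that holds its cluster poorly in cells or air. A variant missing a true ligand may therefore regain almost normal absorbance and about two-thirds of normal activity. Judged only at that stage, the residue could be wrongly dismissed.

Purify all eight proteins with matched air exposure and record their spectra immediately. Calculate relative occupancy as the variant's A410/A280 divided by the wild type's A410/A280. This is where a single substitution should show most clearly, perhaps as a loss of half the signal.

Next, reconstitute all proteins identically, desalt them, and record spectra at matched concentrations. Include the triple, which is your candidate cluster-free control and reveals nonspecific absorbance. A single variant cannot be relied on for that role.

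Assay equal amounts of protein and plot the rates on one axis, with enough replicates to resolve a 30% decrease. Load more variant only if a pilot gives little signal. Vary enzyme amount and incubation time to confirm a linear response, especially with a coupled assay.

If a fourth cysteine lies nearby, replace it alone and together with the neighboring ligand. A sharp additional loss in the pair suggests that it can stand in for that ligand.

Base the assignment on the as-purified defects and on progressive loss from singles to doubles to triple. Check that the doubles and triple remain folded, and confirm cluster type by iron and sulfide analysis and EPR.

Evidence for this tolerance is limited, and one substitution does inactivate many iron-sulfur enzymes. The full series will show how yours behaves in vitro, but function in cells needs a separate test.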